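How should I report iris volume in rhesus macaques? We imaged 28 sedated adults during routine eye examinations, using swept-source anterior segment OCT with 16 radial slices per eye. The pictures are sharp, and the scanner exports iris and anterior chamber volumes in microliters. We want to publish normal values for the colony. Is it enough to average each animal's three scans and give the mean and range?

**Best answer:** First redraw the iris outline on every slice so that its root reaches the ciliary body junction. Pigment dims the light there, and software often stops short even on sharp pictures. All three scans would share that omission, so averaging would preserve it.

Next, carry each outline to the pupil margin, which blends into the lens, and to the back of the pigment epithelium. Put the angle recess at its true apex, fix the front lens surface, and have a colleague check everything.

With 16 evenly spaced slices, each volume is about (π/16) Σ(A × r), summed over 32 half-slices. A is the outlined area, and r is its centroid's distance from the scan axis. The root lies farthest out, so losing it costs most.

In older humans, expect automatic iris volume to be roughly 7-10% low and chamber volume only about 1% high. Those sizes may not hold in macaques. If you cannot trace every animal, correct a subset and add its mean corrected-minus-automatic difference to the rest, labeling those values as estimates.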